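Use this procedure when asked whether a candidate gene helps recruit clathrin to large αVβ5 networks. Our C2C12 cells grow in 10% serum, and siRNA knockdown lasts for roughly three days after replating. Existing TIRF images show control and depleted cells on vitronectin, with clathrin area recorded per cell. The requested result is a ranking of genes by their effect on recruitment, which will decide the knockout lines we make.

1. Repeat the knockdowns on fibrillar collagen I. Large networks arise there in one to three days, whereas the roughly ten days needed on vitronectin would outlast the knockdown.
2. Neutralize cold collagen to about pH 7.4, spread it very thinly for TIRF, and polymerize it for 30 minutes at 37 °C. Seed onto the wet surface.
3. Check control cells on both coatings at 24, 48 and 72 hours, because the speed difference has not been rigorously measured.
4. Fix at 48–72 hours and mask interconnected areas containing αV and stonin1 but no paxillin. Networks are mostly clathrin-free, so a clathrin mask would omit most of their area.
5. Divide the clathrin-positive area inside each mask by the mask's area. Clathrin per cell cannot distinguish reduced recruitment from smaller networks, and it includes unrelated coated pits.
6. Rank genes by the change in this coverage relative to controls, and list network area alongside it. If networks disappear, report a network defect, since recruitment cannot then be assessed.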